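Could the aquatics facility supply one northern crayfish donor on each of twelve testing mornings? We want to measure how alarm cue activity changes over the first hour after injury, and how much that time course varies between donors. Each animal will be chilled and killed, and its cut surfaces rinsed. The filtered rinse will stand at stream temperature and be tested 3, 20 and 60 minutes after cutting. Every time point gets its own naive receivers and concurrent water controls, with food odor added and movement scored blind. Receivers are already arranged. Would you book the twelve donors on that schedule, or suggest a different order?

Suppose the twelve rinses give clearly different curves, some fading by 20 minutes and others still active at 60. That would look like variation between donors, but each donor also has a morning to itself. Differences in stream temperature or water chemistry could change how fast the cue decays, and receivers may be more sensitive on some days, making a weak cue seem to last longer. Concurrent water controls correct for baseline movement and response to food, but they contain no cue and cannot reveal shifts in its decay or in sensitivity to it. Identical donors could therefore produce twelve different curves.

The average time course is better protected. Naive receivers rule out habituation as the source of a decline, the water controls track drift in activity through the hour, and blind scoring removes observer expectation. A flat curve could mean either a stable cue or one strong enough to saturate the response, although both would fairly describe the activity of this rinse. No response at all would be hard to blame on storage, with the first test only three minutes after cutting.

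The weakness is thus in the second aim, and more mornings with one donor each would not repair it. Donors need to share a morning so that their curves can be compared under the same conditions, against the scatter among replicate receivers. Pairing them uses the same number of animals and trials, at the cost of busier sessions. Six pairs will give only a rough estimate of donor variation, but one that can be separated from the day.

Book the twelve as two donors on each of six mornings, keeping their rinses separate and staggering the cuts just enough to test each at its own 3, 20 and 60 minutes.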